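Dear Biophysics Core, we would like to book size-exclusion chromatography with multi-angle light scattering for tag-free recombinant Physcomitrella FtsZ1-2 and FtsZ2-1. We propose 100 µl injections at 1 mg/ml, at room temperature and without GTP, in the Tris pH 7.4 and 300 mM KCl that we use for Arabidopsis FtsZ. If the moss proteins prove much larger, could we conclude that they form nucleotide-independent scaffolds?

Dear colleagues, your comparison carries one species' conditions over to another's proteins. Identical treatment looks fair, but it may keep one protein comfortably dissolved while pushing its counterpart out of solution. A difference in tolerance then passes for a difference in biology.

Our detector measures mass and cannot tell you whether that mass is an ordered scaffold. In your buffer, I would expect poor recovery of the moss proteins, with much of what emerges running near the void volume. You would overestimate their native size and could build a model on precipitate.

Both isoforms aggregate at neutral pH, and raising KCl precipitates them too. The evidence is qualitative and the mechanism unknown, but it is enough to advise against Arabidopsis or stroma-based buffers.

Please purify them in alkaline glycine buffer. To choose a running buffer, compare aliquots of each at pH 9.5 with 150 mM KCl and pH 10.5 with 50 mM KCl, then spin and measure the soluble protein. We will fit an alkali-tolerant column. To test nucleotide dependence directly, use sodium-free 37.5 mM glycine-KOH pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol. With 7.5 µM protein at 25 °C, expect filaments only after you add 5 mM GTP.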